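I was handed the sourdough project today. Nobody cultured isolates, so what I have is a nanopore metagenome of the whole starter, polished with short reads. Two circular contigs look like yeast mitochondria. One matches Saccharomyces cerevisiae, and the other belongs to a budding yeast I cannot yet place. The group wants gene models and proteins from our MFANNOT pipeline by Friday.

My reflex is to select table 3, but MFANNOT would then treat AUA as an initiator. However these contigs were sequenced, their AT-rich flanks are full of AUA, so many genes would creep upstream. Our internal-stop filter would never notice, since the added stretch is in frame.

So I'll get boundaries for both contigs with `-g 4`. The stop codons are identical, which means I won't break any reading frames.

Proteins are a separate decision. For S. cerevisiae, I'll splice the exons from those boundaries, translate with table 3 and correct the table in the export. MFANNOT's own translations would be wrong at every CUN and AUA, so I'll delete them.

The unknown contig needs Codetta first. If CUN is leucine, I can keep the table 4 proteins. If it is threonine, I'll retranslate with table 3, keeping AUA as isoleucine if conserved positions support that. I shouldn't trust calls for rare codons much.

Before handing anything over, I'll align against curated homologs, confirm AUG starts and examine the intron junctions.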